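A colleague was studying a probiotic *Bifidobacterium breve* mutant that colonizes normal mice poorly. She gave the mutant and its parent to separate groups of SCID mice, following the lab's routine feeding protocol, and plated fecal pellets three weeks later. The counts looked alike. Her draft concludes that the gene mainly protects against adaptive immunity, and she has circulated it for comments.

The draft can claim only that no difference was detected at this dose. In a permissive host, a plentiful inoculum may conceal a defect unrelated to adaptive immunity. Whether that happens with bifidobacteria needs checking, so feed SCID mice both strains at the routine dose and at least tenfold below it, making sure the parent still colonizes reliably. Confirm any separation in new animals with a complemented control. Keep the present conclusion only if the strains remain equivalent near the parent's colonization threshold and the normal-mouse defect tracks the onset of adaptive responses.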